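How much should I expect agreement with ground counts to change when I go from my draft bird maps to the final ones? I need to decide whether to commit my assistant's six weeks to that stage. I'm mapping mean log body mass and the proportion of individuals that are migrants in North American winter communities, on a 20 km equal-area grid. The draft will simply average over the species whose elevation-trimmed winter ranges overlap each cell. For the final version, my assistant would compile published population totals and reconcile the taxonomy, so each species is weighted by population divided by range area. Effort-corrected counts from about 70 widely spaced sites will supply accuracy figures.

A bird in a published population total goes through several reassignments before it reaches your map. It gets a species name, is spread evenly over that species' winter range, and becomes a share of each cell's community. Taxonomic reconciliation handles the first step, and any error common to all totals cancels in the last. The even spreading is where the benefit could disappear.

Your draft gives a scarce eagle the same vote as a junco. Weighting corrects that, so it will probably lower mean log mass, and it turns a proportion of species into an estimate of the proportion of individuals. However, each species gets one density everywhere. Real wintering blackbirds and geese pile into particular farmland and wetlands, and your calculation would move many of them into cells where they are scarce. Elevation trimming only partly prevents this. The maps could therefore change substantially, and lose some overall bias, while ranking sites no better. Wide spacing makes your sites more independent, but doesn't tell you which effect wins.

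Could the weighted maps actually be worse? Equal weights bias a mean only when local abundance covaries with the trait, whereas one heavily weighted species in the wrong place can distort a whole cell. The sizes of those effects have to be measured. When winter bird maps are checked against counts, local abundance can prove nearly unrelated to body mass, and population-over-area weights can lower R² for both your metrics, severely for migrant proportion. This rests on limited evidence and imperfect counts, but my working expectation would be no gain and probably a loss.

Don't commit the six weeks, and treat the equal-weight draft as your final map, reporting its R² and slope against the counts. For a check taking a day or two, leave out each site in turn and weight its mapped species by their mean counts at the other sites within their ranges, including zeros and giving unsampled species the median weight. This only roughly mimics published weights. Reconsider the compilation only if it clearly beats equal weights for a metric you need.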